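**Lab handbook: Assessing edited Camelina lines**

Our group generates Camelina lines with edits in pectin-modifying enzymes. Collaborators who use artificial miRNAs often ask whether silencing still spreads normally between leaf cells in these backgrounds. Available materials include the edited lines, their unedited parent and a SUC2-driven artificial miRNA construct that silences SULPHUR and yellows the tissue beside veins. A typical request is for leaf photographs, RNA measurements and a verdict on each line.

1. **Express the artificial miRNA (amiRNA) from the epidermis, using ATML1.** This choice matters most. With SUC2, RNA enters the phloem largely through primary plasmodesmata and unloads in young leaves, so yellow veins can conceal defective secondary plasmodesmata. RNA from the nearly colourless epidermis must cross secondary channels to bleach mesophyll.
2. **Check the promoter with a cell-autonomous marker.** The approach rests on a few Arabidopsis mutants, and any mesophyll expression in Camelina would bypass the interface.
3. **Choose a clearly bleached, fertile, single-locus line.** Compare several, because higher doses increase stunting as well as bleaching.
4. **Validate it with tagged P19 in the mesophyll.** P19 traps small RNA duplexes and should reduce bleaching. A binding-defective version should not.
5. **Cross that insertion into each edited background and score partial regreening.** Compare chlorotic area divided by total leaf area with the reporter parent. Expect incomplete suppression, because enzymes overlap in function and severe defects are lethal.
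6. **Calculate mesophyll amiRNA divided by epidermal amiRNA.** A ratio below the parent's suggests impaired movement. Do this before rejecting a line with less total amiRNA, since both changes can occur together. Include a hemizygous reporter to show the effect of dose alone.
7. **Confirm that silencing itself works.** Require unchanged AGO1 loading. Ideally, target mRNA stays at parental levels in epidermis but rises in whole leaves.
8. **Test physical arrival.** Immunoprecipitate mesophyll P19 and normalise captured amiRNA to miR159. Less capture indicates that less arrived.
9. **Examine the connections.** Follow carboxyfluorescein from the upper to the lower leaf surface, since the defect may affect general trafficking. Count plasmodesmata between layers, because counts within a layer mix primary and secondary channels.
10. **Name the interface in your verdict.** Defects can be local, so normal root movement or graft transmission does not overturn a leaf result.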